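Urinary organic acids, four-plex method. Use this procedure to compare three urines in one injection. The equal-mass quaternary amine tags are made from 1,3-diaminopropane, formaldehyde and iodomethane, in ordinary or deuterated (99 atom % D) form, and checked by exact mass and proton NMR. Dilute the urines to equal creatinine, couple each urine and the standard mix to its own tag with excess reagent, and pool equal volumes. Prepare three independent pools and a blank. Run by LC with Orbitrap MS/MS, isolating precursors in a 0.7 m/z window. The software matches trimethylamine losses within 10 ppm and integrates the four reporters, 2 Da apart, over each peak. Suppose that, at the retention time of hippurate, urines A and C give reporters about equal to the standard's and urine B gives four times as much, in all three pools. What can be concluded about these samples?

The first consideration is whether signal could enter the wrong channel. At 99 atom % D, roughly 6% of a tag bearing six deuteriums lacks one, but that precursor is 1 Da lighter and falls outside the isolation window for singly charged hippurate. Reaching a neighbouring reporter requires a 2 Da error, so leakage should be around a percent or less. An unrelated urinary fragment would need to match retention time, precursor and accurate reporter mass, and be three times as strong as the standard's signal, which is unlikely.

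Excess reagent could also keep reacting after pooling, attaching one sample's tag to another's acid. This requires substantial uncoupled hippurate, however, and would tend to equalise the channels rather than single out B. Losses during subsequent handling affect all four nearly identical derivatives alike, and integrating whole peaks removes most of any deuterium retention effect.

Urine B therefore contains about four times as much hippurate per unit creatinine as A or C, which each match the standard's concentration after dilution. This does not establish the ratio in the undiluted urines or its cause, although dietary benzoate, polyphenols and gut microbial metabolism are common explanations.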